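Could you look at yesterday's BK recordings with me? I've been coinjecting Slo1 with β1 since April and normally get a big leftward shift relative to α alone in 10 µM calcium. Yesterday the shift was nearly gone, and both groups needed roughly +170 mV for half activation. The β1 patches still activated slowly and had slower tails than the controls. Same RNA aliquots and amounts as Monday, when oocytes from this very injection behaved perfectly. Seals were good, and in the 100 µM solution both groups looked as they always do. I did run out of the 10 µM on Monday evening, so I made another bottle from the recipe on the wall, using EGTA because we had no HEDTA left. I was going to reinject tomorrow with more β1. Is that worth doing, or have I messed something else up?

Don't reinject. The new bottle is almost certainly the problem. EGTA binds calcium much more tightly than HEDTA, so that recipe probably gave you well under 1 µM free calcium, where β1 barely shifts half activation. The slow kinetics and normal 100 µM responses show that β1 is there.

1. Borrow HEDTA or use dibromo-BAPTA, since EGTA buffers poorly at 10 µM. If you change chelator, recalculate total calcium in MaxChelator.
2. Adjust the pH after adding calcium, and check free calcium with an electrode if you have one.
3. Compare yesterday's bottle with the replacement on one β1 patch. The shift should return immediately.

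Your remaining oocytes will do if they're healthy. Keep yesterday's 100 µM data, but exclude the nominal 10 µM recordings.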